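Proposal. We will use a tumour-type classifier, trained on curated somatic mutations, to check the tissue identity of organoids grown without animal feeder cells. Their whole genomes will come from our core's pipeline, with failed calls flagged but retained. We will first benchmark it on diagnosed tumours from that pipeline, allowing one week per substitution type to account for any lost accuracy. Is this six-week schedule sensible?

Review. Mouse reads are the usual concern with cultured material, but you have no feeder cells to supply them.

My concern is that equal time for each category presumes that the damage is evenly shared. When one process makes the same mistake in sample after sample, that mistake can dominate. It probably steers predictions consistently, while miscellaneous errors leave the underlying pattern readable.

Your core's pipeline may have such a mistake, confined to one sequence context within one of your six types. You could spend five weeks on minor contributors and reach the important one last. Had you abandoned the work by then, you would wrongly report that no single removal helps.

One context-specific artefact can explain about four-fifths of the accuracy lost on unfiltered calls. That figure has limited support, so schedule a measurement of your own first.

In week one, score the benchmark tumours with and without filtering, using the same model. Rank the 96 trinucleotide classes by their excess in failed calls over passing and training calls, matched by tumour type. Examine the leaders for single-base repeats, remove each alone, and rescore. In week two, confirm the best candidate in held-out tumours against an equal-sized removal of other failed calls. Reserve the remaining weeks for cumulative removal if nothing stands out. Whatever you find, assign the organoids' identities from fully filtered calls, since targeted removal gives only partial recovery.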